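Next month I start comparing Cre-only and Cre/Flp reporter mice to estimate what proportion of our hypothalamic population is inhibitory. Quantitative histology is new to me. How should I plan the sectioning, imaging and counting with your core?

I'd start with a pilot of two mice per genotype, then budget for about six per group, matched for age and balanced for sex. Bring the core your reporter details, atlas boundaries and pilot slides to settle settings and booking time.

Perfuse with 4% paraformaldehyde, postfix overnight at 4°C and sink in 30% sucrose. Cut 40 µm frozen coronal sections through the whole region into three series. Stain one randomly chosen series and store the others in cryoprotectant at minus 20°C. Native tdTomato usually needs only a DAPI counterstain, while weaker reporters may need antibodies. Process both genotypes together, and notch one side of the cortex to keep track of orientation.

Take a tiled overview, then 20x confocal stacks at 1 to 2 µm steps, avoiding saturation. Outline the region from DAPI and landmarks, since following the reporter biases the boundary. Count labelled cells by their nuclei in coded files, excluding those touching the top face of the stack. Fiji's Cell Counter suits a few hundred cells per mouse. For thousands, use optical fractionator stereology or Cellpose checked against manual counts. Divide the mean Cre/Flp total by the mean Cre-only total, and report a confidence interval with the mouse as the replicate.

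That ratio assumes equally sensitive reporters, so use a matched pair such as Ai14 and Ai65, and check for leak in littermates lacking each recombinase. If breeding allows, a green Cre reporter alongside the red intersectional reporter gives both counts in one animal, which is much more precise.

Finally, these reporters permanently record developmental expression, and incomplete Flp recombination misses cells. I'd validate the percentage in about three adults with RNAscope for your marker, Slc32a1 (Vgat) and Slc17a6 (Vglut2). Vgat is safer than Gad1 or Gad2 here, because some glutamatergic hypothalamic neurons express Gad.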